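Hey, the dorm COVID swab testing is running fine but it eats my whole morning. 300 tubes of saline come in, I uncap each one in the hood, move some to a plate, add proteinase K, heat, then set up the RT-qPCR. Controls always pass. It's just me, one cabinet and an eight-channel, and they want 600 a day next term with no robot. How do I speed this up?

I'd change the collection tube, since uncapping and transferring one at a time is probably most of your morning. Use barcoded screw-cap tubes in 96-format racks, with matching short swabs, and have students rack them at drop-off. You can then open a column at once with a handheld eight-channel decapper and transfer with your multichannel. Get samples first to check that tips clear the swab, or have students swirl and discard it. If they scan their own tubes, most of the logging goes too.

Next, replace the saline with 0.4 mg/mL proteinase K in nuclease-free water. Prefilled tubes keep about two weeks at room temperature, and viral RNA should hold for three days. Heat whole racks unopened, 37°C for 30 minutes then 75°C for 30, and pipette straight into the RT-qPCR, skipping the digestion plate. Confirm that this inactivates both virus and enzyme in your tubes.

If you must keep saline, try dropping proteinase K, since 95°C for five to ten minutes often suffices. Compare either method with your current one on about 30 positives, including some above Cq 30, and 30 negatives. If heat alone loses weak positives, keep the enzyme and predispense it. Prepare the day's master mix plates together and keep them cold and dark.

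If new tubes are too expensive, prefill your current ones and speed up transfers with an adjustable-spacing multichannel. With positivity below about 2%, you could instead collect four roommates' swabs in one tube, turning 600 tubes into 150, though positive groups need reswabbing. Get any changes validated and signed off before term.

Check cycler time as well, because 600 samples means seven plates, or about nine hours on one machine at 75 minutes each. You may need fast cycling or a borrowed second instrument.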